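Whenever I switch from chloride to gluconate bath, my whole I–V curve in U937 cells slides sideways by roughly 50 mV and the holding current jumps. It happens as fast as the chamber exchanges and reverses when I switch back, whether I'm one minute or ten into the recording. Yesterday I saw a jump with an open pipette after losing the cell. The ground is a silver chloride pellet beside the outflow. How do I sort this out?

Put a 3 M KCl agar bridge between the pellet and the bath. A bare silver chloride pellet's potential depends on the chloride around it, so a roughly tenfold drop shifts your reference by 50 to 60 mV. The jump with an open pipette confirms that the offset arises without a cell.

- Dissolve 2 to 3% agar in 3 M KCl by heating, and fill a bent glass capillary without bubbles. Make spares and store them in KCl.
- Sit the pellet in a separate well of 3 M KCl and run the bridge to the chamber near the outflow, so leaking KCl is carried away from the cells. Make sure bath solution cannot reach the pellet.
- Test by switching solutions with an open pipette filled with 3 M KCl, in zero-current mode. The voltage should move by no more than a few millivolts. With your normal internal, a real junction potential change at the tip would confuse this test.

If a large jump remains, look for a second ground touching the bath, or a salt film linking it to the well. If readings become noisy or drift, replace the bridge and clean or replace the pellet.

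For recordings, zero and seal in chloride bath before switching, and correct for the initial pipette junction potential as usual. Gluconate also binds calcium, so match free calcium if your current depends on it.

I'd repeat the key experiments, since the offset changed the true holding potential too. With the bridge in place, a real chloride current should show less outward current and a positive reversal shift in gluconate.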